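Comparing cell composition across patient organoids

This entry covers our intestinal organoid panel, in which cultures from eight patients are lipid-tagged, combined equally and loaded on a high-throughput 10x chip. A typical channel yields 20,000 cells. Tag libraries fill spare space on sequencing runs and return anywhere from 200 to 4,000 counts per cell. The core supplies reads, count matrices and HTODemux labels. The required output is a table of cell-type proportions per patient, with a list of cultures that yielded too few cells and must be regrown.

Validate the patient labels before counting anything. HTODemux and GMM-Demux can call more false doublets once tag depth passes an optimum. Our deepest runs may therefore lose the most good cells, making proportions less precise and prompting needless regrowth.

1. Record median tag counts for each run. Above roughly 100 per cell, request more only for noisy libraries, because most callers already have enough.

2. Reassign cells with demux_tags from CellBouncer or with deMULTIplex2. This is the main safeguard, since both tolerate a wide range of depths.

3. Calculate a reference that does not depend on tags. The visible doublet fraction is D × (1 − Σp²), with p each patient's share. D is about 0.4% per 1,000 recovered cells on high-throughput chips and 0.8% on standard ones. Our usual channel gives 8% × 7/8, or 7%.

4. Draw three subsamples of tag reads at each of 0.1%, 1%, 5%, 20% and 50%. Apply both the core's caller and yours to these and to the full data, holding barcodes fixed. Sequencing cannot create real doublets, so a rise beyond the reference signals miscalling. Support for the effect is limited and no general optimum is known, so repeat this after every top-up.

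5. Measure precision and recall against the agreed calls of several genotype demultiplexers. Patients differ genetically, so a supposed two-patient droplet with one genotype is probably a singlet.

6. Resolve inflated doublets by changing caller before altering staining or loading. If a project requires HTODemux, try thinned counts or a stricter threshold and revalidate.

7. Inspect the final labels for a doublet shortfall or a surplus of unassigned cells. Both hashSolo and hashedDrops at confident.min=0.5 can admit doublets that distort cell-type counts. Default hashedDrops can leave most singlets unassigned in noisy data.

8. Only then tabulate proportions and list cultures for regrowth, since both depend on which cells were retained.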